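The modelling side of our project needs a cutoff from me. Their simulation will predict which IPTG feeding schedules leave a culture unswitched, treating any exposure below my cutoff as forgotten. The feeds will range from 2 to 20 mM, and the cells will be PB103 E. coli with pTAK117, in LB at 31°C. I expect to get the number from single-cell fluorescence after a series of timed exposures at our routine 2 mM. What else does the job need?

The trouble is that they will apply my number to every feed. A cutoff measured at 2 mM could be more than twice too long for the stronger ones. The simulation would call half an hour at 10 mM forgotten, when roughly a third to a half of cells would switch. That defeats its purpose.

So I need concentration as a second axis. I'll pair 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, extending the times where nothing switches. I can't just draw a line between the extreme doses, since 5 mM may do nothing and the response may flatten by 10 mM.

Each pulse gets two washes and three hours in plain LB. My controls will be uninduced, continuously induced and pulsed feedback-free cells. I'll classify at least 500 cells per condition using the uninduced background, so dim switched cells aren't counted as having forgotten.

I'll hand over a table of cutoffs by dose, each with its switched fraction at three hours after washout.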